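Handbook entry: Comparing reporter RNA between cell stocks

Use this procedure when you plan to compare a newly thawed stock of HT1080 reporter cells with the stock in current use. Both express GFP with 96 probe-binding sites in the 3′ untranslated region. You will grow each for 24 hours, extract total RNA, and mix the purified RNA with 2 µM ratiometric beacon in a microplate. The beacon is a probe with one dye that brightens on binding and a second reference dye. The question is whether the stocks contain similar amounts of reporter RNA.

The usual approach is to add excess beacon and take its signal as a measure of the RNA originally present, and its flaw is that a probe inside living cells can change that amount. In HT1080 cells with this reporter, electroporating beacon at 1.6–4.8 µM raises reporter mRNA and protein at 24 hours. Here, however, the beacon is added to purified RNA. The well contains nothing that can transcribe the reporter, and the cells are gone before the probe arrives, so the usual approach is right.

1. Grow three cultures of each stock to similar density and harvest them together. This keeps differences in growth conditions from looking like differences between stocks.

2. Extract the RNA with RNase-free materials, treat it with DNase, and measure its concentration and integrity. Degraded or unevenly loaded samples make a poor comparison.

3. Put equal masses of RNA into the wells. Include buffer alone and RNA from parental cells without the reporter, which show the instrument background and the signal from unbound or nonspecifically opened beacon.

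4. Prepare a dilution series of synthetic target in parental RNA. This shows the range over which signal is proportional to binding sites.

5. Add beacon to 2 µM in all sample, parental and standard wells, and incubate them at one temperature until the signal is steady. Equal conditions make the wells comparable.

6. Read both dyes, subtract the buffer readings, and divide the binding-sensitive signal by the reference signal. The ratio corrects for small differences in the amount of beacon dispensed.

7. Convert the ratios using the standard curve, with parental RNA as zero. Dilute and reread any sample above the linear range, because saturation hides differences.

Keep the beacon at 2 µM, and report the new stock's reporter level relative to the current stock's, per microgram of total RNA.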